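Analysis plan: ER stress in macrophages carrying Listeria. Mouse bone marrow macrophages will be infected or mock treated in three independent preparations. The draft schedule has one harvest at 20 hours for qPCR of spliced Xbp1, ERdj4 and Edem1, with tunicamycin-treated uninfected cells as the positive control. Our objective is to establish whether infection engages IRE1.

The primary endpoint will be IRE1 phosphorylation. All three proposed transcripts depend on ligation by RTCB, so they could stay flat while IRE1 signals to JNK. The uninfected control cannot show that infected cells can splice.

We will collect RNA and protein, with phosphatase inhibitors, at 1, 4, 8 and 20 hours. After verifying the phospho-Ser724 band by knockdown, we will calculate (phospho/total IRE1 in infected cells) ÷ (phospho/total IRE1 in time-matched mock). Replicate variation will set the threshold. Splicing, RTCB protein and phospho/total JNK will be measured alongside, and independent siRNAs will test whether JNK activation requires IRE1.

At each harvest, reproducibly increased phosphorylation will count as active IRE1. Increased IRE1-dependent splicing will count separately as active RNase. If both are flat with working controls, we will report no detectable activation. Flat splicing without a usable blot will be classed as undetermined.

The mismatch is known from Salmonella-infected epithelial cells, and laboratories differ, so these paired measurements will test whether it occurs in macrophages.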